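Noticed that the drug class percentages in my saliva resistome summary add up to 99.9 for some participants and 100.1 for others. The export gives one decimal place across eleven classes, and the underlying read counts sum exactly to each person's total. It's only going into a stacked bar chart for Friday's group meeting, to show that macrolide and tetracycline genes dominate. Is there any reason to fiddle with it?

No, that's just rounding. Each of the eleven values can be off by up to 0.05 percentage points, so totals of 99.9 or 100.1 are expected, and your counts already add up exactly. Plot it as it is. If the software stretches the axis or drops a segment that pokes above 100, use its 100% stacked bar option on the raw counts.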